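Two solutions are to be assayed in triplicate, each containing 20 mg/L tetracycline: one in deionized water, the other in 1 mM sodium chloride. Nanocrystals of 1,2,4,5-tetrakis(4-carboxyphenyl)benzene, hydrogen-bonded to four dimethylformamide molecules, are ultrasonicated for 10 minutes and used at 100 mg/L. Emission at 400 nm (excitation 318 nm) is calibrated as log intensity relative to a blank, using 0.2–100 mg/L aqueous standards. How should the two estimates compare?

The comparison turns on whether sodium chloride changes either the probe's brightness or tetracycline's ability to dim it. Tetracycline absorbs appreciably at 318 nm and somewhat at 400 nm, so much of your response is probably an inner filter effect. That still gives a usable calibration, and it suits a logarithmic plot, provided standards and samples share the same optical geometry.

You might worry that other solutes would dim the probe and be counted as tetracycline. That is reasonable for environmental water containing iron, other antibiotics or UV-absorbing pesticides, but your only addition is sodium chloride. Neither ion absorbs at these wavelengths, and sodium has none of the strong tetracycline complexation shown by magnesium, calcium or transition metals. Chloride can quench some fluorophores, mainly cationic ones, but this probe is neutral or negatively charged. Even diffusion-limited quenching at 1 mM, with a lifetime of a few nanoseconds, would remove only a few percent of the light, and the real effect should be much smaller. The salt also barely changes the pH, so tetracycline's spectrum should stay the same.

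The other possibility is that salt screens the crystals' surface charge and makes them aggregate. To shift your estimate by 10%, or 2 mg/L, it would need to change the intensity by roughly 5%. Charged colloids usually need tens of millimolar monovalent salt or more to coagulate quickly, so an effect that large is unlikely in a freshly sonicated suspension at 1 mM.

You should therefore get essentially the same estimate from both solutions, close to 20 mg/L, with any difference within the scatter of the triplicates. Your aqueous standards are suitable for both.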